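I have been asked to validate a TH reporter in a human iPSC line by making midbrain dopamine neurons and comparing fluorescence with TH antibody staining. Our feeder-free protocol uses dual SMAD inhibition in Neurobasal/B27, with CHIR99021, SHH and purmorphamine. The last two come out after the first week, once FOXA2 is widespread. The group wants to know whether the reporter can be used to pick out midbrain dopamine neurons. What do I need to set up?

Agreement with the antibody will tell me that the reporter follows TH. To call the neurons midbrain, I also need the right progenitors, and our FOXA2 checkpoint can pass cultures with little EN1. In one human line at least, leaving purmorphamine in gives far more EN1-positive cells on day 13, around half the culture, with no movement in the already high FOXA2, LMX1A and OTX2 percentages. FOXA2 therefore cannot tell me when to withdraw it.

First, I will stain our usual progenitor harvest for all four markers. If EN1/LMX1A co-expression is already high, the protocol stays. If several markers are poor, I have a wider patterning problem to solve.

If EN1 alone is low, I will split one differentiation, since our line may respond differently. Both halves get 2 µM purmorphamine and 100 ng/mL SHH (C25II) from day 1. One follows our usual withdrawal, and the other keeps purmorphamine until patterning ends. Everything else, including SHH timing, stays matched. I won't gain exposure by starting on day 0, which in a related schedule lowers LMX1A or, with early WNT activation, makes batches more variable.

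On day 16, I will divide the number of EN1/LMX1A double-positive cells by the total number of nuclei. If extension scores higher and preserves FOXA2 and OTX2, I will confirm that in two more differentiations and adopt it. Otherwise, I will retain our withdrawal day, harvest on day 16 and adjust the late CHIR99021 boost if EN1 is still low. The reference doses are 0.8 µM from day 0 and 7 µM on days 11 to 16, in medium without KnockOut serum replacement.

Whether longer exposure yields more mature neurons is not known, so reporter brightness won't decide between schedules. I will choose on EN1/LMX1A, mature those progenitors, and then score reporter and TH antibody agreement cell by cell.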